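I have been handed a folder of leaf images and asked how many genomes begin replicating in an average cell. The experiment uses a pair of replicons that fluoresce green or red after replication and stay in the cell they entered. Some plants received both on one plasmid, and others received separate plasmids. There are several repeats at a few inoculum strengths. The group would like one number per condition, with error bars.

My first thought is to convert the double-positive fraction f with λ = 4 artanh(f). But that assumes each colour supplies half the founders, and a shared plasmid only equalises delivery. If founding is lopsided, doubles become rarer and my answer could be about half the truth. From f alone I get only a lower bound, so I must estimate the share and the total together.

First, I will count green-only (G), red-only (R) and double-positive (B) cells for every repeat and dose.

Second, the fraction of red cells lacking green is exp(−λg), so λg = ln(1 + B/R), and likewise λr = ln(1 + B/G). The total is λ = λg + λr, and the green share is p = λg/λ. Simply comparing all green cells with all red cells would understate the skew.

Third, if repeats agree on λ, I will fit one λ per condition while letting each repeat keep its own p. That means maximising the sum of G ln(Pg) + R ln(Pr) + B ln(1 − Pg − Pr), where Pg = (exp(pλ) − 1)/(exp(λ) − 1) and Pr uses 1 − p in place of p.

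Fourth, I will bootstrap whole plants and report p, λ and the mean per fluorescent cell, λ/(1 − exp(−λ)). The rarer single-colour class limits my precision. If it is empty, λ has no finite upper bound.

Two parameters fit one sample exactly, so a good fit proves nothing. I will ask for non-replicating reporters to confirm co-delivery, and compare linked with separate constructs and doses spanning a tenfold range. A steady λ would argue against delivery being limiting.

My write-up must say that I assume independent Poisson founders and no spread, count only lineages that become detectable, and estimate an average that individual cells can exceed.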